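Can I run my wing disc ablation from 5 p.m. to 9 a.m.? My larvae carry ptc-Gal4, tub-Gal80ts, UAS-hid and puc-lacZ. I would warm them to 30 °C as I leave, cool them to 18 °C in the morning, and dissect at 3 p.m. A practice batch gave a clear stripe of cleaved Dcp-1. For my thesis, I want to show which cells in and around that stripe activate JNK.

Use 6 h at 30 °C followed by 6 h at 18 °C instead, with larvae raised at 18 °C. You will kill fewer cells, but you should see puc-lacZ in both dying cells and survivors.

Cells far into apoptosis lose the reporter, so your 16 h pulse plus recovery would misleadingly suggest that only survivors respond. Don't skip recovery either. The reporter lags caspase by hours and is barely induced when a 6 h pulse ends.

Include discs fixed at the end of the pulse and identically shifted discs without hid. If Dcp-1 is positive but lacZ is at baseline, extend recovery first. If death is widespread and only survivors are labeled, shorten the pulse. These hours are qualitative starting points, so check them against your staining.

Add UAS-GFP to mark the ptc domain, and score it independently of Dcp-1. Labeled survivors inside the stripe may be responding to their own Hid, so they do not establish that dying cells signal to them.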